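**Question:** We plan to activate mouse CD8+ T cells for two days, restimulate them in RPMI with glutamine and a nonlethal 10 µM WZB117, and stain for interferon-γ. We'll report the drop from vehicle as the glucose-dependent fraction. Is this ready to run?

**Best answer:** You're defining a pathway's contribution by what one drug removes, so anything else it inhibits gets counted too. Aminooxyacetate, meant to stop bacteria making sulfide, can actually increase release, probably by also blocking enzymes that consume it.

Your second process could be respiration. If that supports cytokine output, you'll overstate glucose dependence.

In activated human CD4+ cells, WZB117 can lower oxygen consumption from 1 µM, probably off-target, yet fully blocks glycolysis only near 100 µM. Nonlethal needn't mean selective. Labs' results differ, and in mouse cells this is only a suspicion, so check first. Titrate 1–100 µM in glucose-free medium with glutamine, record oxygen consumption for 25 minutes, then add glucose and measure acidification. Accept only a dose that strongly inhibits glycolysis while sparing respiration and viability. There may be none, in which case use glucose withdrawal and add-back.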